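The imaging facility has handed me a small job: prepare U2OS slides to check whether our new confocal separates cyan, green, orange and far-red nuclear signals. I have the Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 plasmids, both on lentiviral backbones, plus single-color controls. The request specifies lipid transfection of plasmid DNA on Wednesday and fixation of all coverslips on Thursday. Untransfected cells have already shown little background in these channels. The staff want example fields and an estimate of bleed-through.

I'll transfect both plasmids unchanged, with each single-color control on its own coverslip, because the facility needs all four signals.

H1-Maroon1 would give me pause if I were making a stable lentiviral U2OS line for cell cycle timing. There is limited evidence that it impairs proliferation in that setting, and I would delete it before packaging. These cells, however, receive plasmid DNA and are fixed the next day. No line is being grown and no duration is being measured, so deleting the fusion would only cost me the far-red signal I was asked to test.

On Thursday I'll fix with formaldehyde, mount the coverslips and find transfected nuclei by their Maroon signal. I'll choose settings that avoid saturation and keep them constant across slides. For each single-color control, bleed-through is the background-subtracted signal in an unintended channel divided by that in its own channel. Since the other three reporters oscillate, I'll photograph several fields to get good examples of each, then send over the images and ratios.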